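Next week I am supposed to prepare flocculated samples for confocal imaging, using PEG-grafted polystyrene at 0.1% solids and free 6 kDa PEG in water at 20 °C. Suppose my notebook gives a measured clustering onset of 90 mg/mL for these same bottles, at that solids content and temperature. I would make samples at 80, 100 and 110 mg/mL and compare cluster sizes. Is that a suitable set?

An onset holds for a particular polymer, particle and set of conditions. Trouble comes from carrying a 100 kDa dose over to 2–8 kDa PEG, which appears to need perhaps 40–50 times more mass. Without a short-chain measurement, I would have to search from 15 to 150 mg/mL. My value, however, comes from this very 6 kDa PEG with the same beads, solids content and temperature, so it already includes any effect of chain length. I'll use it directly, make the three samples as planned, and image them at 20 °C.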